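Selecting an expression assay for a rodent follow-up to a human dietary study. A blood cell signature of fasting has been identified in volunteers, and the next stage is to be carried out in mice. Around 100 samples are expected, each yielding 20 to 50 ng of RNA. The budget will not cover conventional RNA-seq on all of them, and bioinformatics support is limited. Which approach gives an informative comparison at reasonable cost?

I would use a targeted RT-qPCR panel, since you are testing a known signature and the analysis is simple. Choose about 20 genes with clear mouse orthologues and adequate blood expression, including both induced and repressed transcripts. Add three references checked for stability during fasting and a few cell markers, because fasting changes leukocyte proportions.

PPARα targets that rise in human PBMCs may stay flat (Cpt1a, Slc25a20) or fall (Plin2) in mice fasted for 24 hours. For positive controls, include the SREBP-1 pathway genes Srebf1, Insig1 and Scd1, which should fall as insulin drops. This pattern may not hold in every lab, so pilot both sets in your mice before fixing the panel.

Reverse transcribe 10 to 20 ng per sample, preamplify for 12 to 14 cycles, and run duplicates in 384-well plates with groups balanced across runs. First confirm on spare RNA that preamplification preserves fold changes. Compare the direction and size of each change between species, along with a signature score defined in advance.

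For 50 to a few hundred genes, NanoString is convenient and easy to analyse, although your yields may need its low-input protocol and custom panels can be costly. If you also want to discover where mice differ, get a quote for pooled 3' sequencing such as BRB-seq, with analysis included. It can rival a large qPCR panel on price, but confirm the input requirement and whether globin needs depleting.

Whichever you choose, match the blood fraction used in the volunteers, or differences in cell content could be mistaken for species differences.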